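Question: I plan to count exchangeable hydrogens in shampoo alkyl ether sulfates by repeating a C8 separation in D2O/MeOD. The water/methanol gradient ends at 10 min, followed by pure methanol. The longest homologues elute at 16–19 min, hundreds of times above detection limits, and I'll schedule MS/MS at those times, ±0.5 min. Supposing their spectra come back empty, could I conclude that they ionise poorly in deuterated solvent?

Best answer: Signal loss is the obvious fear, but the usual halving would hardly trouble peaks that strong.

Look instead at the times, which you are borrowing from another eluent for compounds that emerge after the composition stops changing. A steep gradient probably conceals differences between solvents that a constant composition reveals, though the mechanism isn't established. Anything that leaves its scheduled window then looks absent. Your longest homologues are in that position, so you could blame ionisation for ions you never sampled.

On C18, surfactants with a polar head and long apolar tail that normally elute in the methanol hold can come up to about 10 min earlier in D2O/MeOD, as sharper peaks near the gradient's end. The evidence covers one column type, so for C8 this is a suspicion. Settle it by running a long-chain standard in both eluents, which should show the direction and size of any shift. Meanwhile, acquire and match from 8 min to beyond 19 min. If a homologue seems missing, search the full scans at 10–13 min first.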